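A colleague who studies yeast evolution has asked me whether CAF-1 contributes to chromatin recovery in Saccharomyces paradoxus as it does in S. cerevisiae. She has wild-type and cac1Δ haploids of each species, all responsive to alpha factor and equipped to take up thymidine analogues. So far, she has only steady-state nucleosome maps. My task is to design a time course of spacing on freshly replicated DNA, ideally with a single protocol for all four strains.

One EdU protocol sounds fair, but it could stress the four strains unequally. In S. cerevisiae, 50 μM is workable for wild type yet can activate the checkpoint and greatly impair S phase without Cac1. I could end up calling a difference in label tolerance an evolutionary difference in assembly. The evidence is qualitative and covers one mutant, so I can't assume how S. paradoxus responds. I'd have to follow replication and checkpoint markers with and without EdU.

My common protocol should therefore be a density shift, which leaves the DNA chemically unchanged. All four strains will grow on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until completely substituted. I'll arrest them, hold them for an hour in light medium with pheromone, and release without analogue, fixing samples according to each species' replication timing. Purified MNase fragments then go onto CsCl gradients, and I'll dialyse and sequence the once-replicated heavy-light and unreplicated heavy-heavy pools.

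Before comparing promoter-aligned peaks and dinucleosome lengths, I want to see replicated reads spreading similarly from origins in each mutant and its parent. I should also warn her that enrichment will be modest and the first few minutes of maturation will be out of reach.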